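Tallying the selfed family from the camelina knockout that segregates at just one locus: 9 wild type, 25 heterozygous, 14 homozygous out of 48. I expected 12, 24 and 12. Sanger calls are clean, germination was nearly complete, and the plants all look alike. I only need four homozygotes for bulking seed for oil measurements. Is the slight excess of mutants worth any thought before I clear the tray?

No, that is an ordinary 1:2:1 result. Chi-square is about 1.1 with two degrees of freedom (p is about 0.57), so chance alone would give a deviation at least this large more than half the time.

Before you clear the tray, keep your four homozygotes plus a couple of spares, and four to six of the wild-type siblings. Those siblings are your best controls for the oil measurements because they share the mutants' background and transformation history. If you have scored for Cas9, favour plants without it. One or two heterozygotes are also worth keeping if you have little of the original seed left.

Grow both genotypes together in matching pots with randomised positions, since light, temperature and nitrogen all shift oil content. Bag them before flowering, harvest each plant separately so that it counts as a replicate, and dry all the seed alike before measuring. If you expect only a small difference in total oil, keeping eight or so of each is cheap insurance.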